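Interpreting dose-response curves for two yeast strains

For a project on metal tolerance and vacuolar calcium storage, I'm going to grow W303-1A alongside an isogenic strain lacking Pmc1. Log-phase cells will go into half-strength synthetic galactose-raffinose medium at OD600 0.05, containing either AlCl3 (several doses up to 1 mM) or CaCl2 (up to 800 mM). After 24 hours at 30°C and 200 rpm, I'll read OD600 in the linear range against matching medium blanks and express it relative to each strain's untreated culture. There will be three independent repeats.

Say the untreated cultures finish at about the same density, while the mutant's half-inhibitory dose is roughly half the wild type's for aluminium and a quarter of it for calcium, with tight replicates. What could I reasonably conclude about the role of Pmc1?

You could conclude that Pmc1 is needed for full tolerance of both calcium and aluminium under these conditions, with a larger contribution to calcium tolerance.

Pmc1 is the vacuolar calcium ATPase, so the fourfold calcium shift fits its established job of clearing excess calcium from the cytosol. It also shows that the strain and assay behave as expected. The reproducible twofold aluminium shift is the more informative finding for your project.

A generally sickly knockout could also look sensitive, but there is little reason to think this is one. It reaches the same untreated density as its isogenic parent, even in dilute galactose-raffinose medium, and each curve is normalised to that strain's own growth. Pmc1 is also largely dispensable at ordinary calcium loads, when Pmr1 and Vcx1 can cope. Sensitivity to some other stress would not undo its contribution here, although you cannot claim that aluminium is unique.

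The reasonable working model is that vacuolar calcium storage helps cells withstand aluminium, which does not require Pmc1 to transport aluminium itself. Measuring cytosolic calcium during exposure would test that mechanism.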